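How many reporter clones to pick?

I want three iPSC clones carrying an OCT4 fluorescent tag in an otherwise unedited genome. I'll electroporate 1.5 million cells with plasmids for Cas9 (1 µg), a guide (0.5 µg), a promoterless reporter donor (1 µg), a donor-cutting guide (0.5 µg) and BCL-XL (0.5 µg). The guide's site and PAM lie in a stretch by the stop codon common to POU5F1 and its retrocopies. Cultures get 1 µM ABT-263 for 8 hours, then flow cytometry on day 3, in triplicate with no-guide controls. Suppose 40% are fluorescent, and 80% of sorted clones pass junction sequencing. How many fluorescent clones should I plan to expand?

Cas9 cuts wherever it finds an accessible match to its guide beside a PAM. BCL-XL helps electroporated cells survive, and ABT-263 enriches for those that received plenty of plasmid. Fluorescence and junction sequencing then identify insertion at POU5F1, but say nothing about other loci.

High Cas9 and guide levels can increase cutting at imperfect matches, but here no mismatch tolerance is needed. The retrocopies carry the same site and PAM, so they are full targets. Cells with enough Cas9 to tag POU5F1 will probably also have cut several retrocopy alleles, leaving indels and sometimes donor insertions or rearrangements. The enrichment makes escape less likely, and reducing the dose would not make the guide selective. These edits will usually be invisible to flow cytometry, the no-guide controls and POU5F1 junction sequencing.

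The simple calculation, 3/0.8, suggests four clones, or about six for a comfortable margin. That gives three with correct junctions, but few if any are likely to have otherwise unedited genomes. Your figures cannot give a reliable number for that goal.

Redesign before picking. Choose a guide whose site or PAM distinguishes POU5F1 from every retrocopy, using nearby unique or intronic sequence if necessary, and adapt the donor. If the 80% pass rate holds, expand about six to ten clones, then check the retrocopies, the untagged allele, stray plasmid integration and karyotype.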